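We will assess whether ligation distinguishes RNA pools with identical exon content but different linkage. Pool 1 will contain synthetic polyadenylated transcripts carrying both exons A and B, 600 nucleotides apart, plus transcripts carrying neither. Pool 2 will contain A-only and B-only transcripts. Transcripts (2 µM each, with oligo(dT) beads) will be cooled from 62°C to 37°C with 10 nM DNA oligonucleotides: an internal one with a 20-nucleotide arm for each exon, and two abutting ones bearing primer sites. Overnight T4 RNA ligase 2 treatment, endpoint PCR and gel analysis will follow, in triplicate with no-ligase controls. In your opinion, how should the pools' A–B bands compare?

The assay reports linkage only if the internal oligonucleotide binds both arms on one RNA much more often than it bridges two. A bridge between an A-only and a B-only transcript presents the same two RNA-templated nicks to the ligase and gives an identical PCR product, so the question is how readily such bridges form here.

In Pool 1, once one arm binds, the other exon is tethered 600 nucleotides away, at an effective concentration of very roughly 1 to 20 µM, depending on folding. Binding within the transcript may therefore be favoured over binding another at 2 µM. In Pool 2, however, there is no such competition, and the free arm simply waits for a second transcript. At a rough hybridization rate of 10⁵ to 10⁶ per molar per second, 2 µM target captures it within seconds, and a typical 20-base-pair hybrid is very stable at 37°C. Immobilization could help if transcripts were sparsely captured and the excess washed away first, but here they anneal together at high concentration.

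The 200-fold excess of RNA also scatters the three oligonucleotides across different transcripts. Only about one internal oligonucleotide in 40,000 will have both neighbours in place. That still leaves roughly 10⁵ complete assemblies per microlitre, enough for PCR even with inefficient ligation. This penalty applies similarly to both pools, and endpoint amplification will compress any remaining difference.

Both pools should therefore give A–B bands of the same size and similar intensity, falsely suggesting linkage in Pool 2. Blank no-ligase controls will not expose this, because the bridged products are real ligations. To distinguish the pools, the RNA should be titrated down to low nanomolar levels or below, captured sparsely, and annealed with oligonucleotides in excess. Washing before ligation and using quantitative PCR should then reveal a range where Pool 1 stays positive and Pool 2 approaches background.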